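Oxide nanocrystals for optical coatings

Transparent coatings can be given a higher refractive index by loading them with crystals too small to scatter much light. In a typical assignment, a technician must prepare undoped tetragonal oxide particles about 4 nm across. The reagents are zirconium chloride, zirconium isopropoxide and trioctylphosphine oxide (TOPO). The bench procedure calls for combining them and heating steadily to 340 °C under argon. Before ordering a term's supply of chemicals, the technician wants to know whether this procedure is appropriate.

The ordinary heat-up procedure is appropriate. Concern about it comes from the closely related synthesis of hafnia. When hafnium precursors are warmed gradually in TOPO, they form monoclinic rods, probably by nucleating during the climb. Obtaining tetragonal HfO2 therefore requires tipping the premixed solids into TOPO that is already at 340–390 °C.

Here the metal is zirconium. Zirconia remains tetragonal up to considerably larger crystal sizes than hafnia does, and steady heating of these reagents is an established route to small tetragonal particles. There is no need to add powder to the fully heated flask.

1. In a glovebox, place 2 mmol of ZrCl4, 2 mmol of zirconium isopropoxide isopropanol adduct and 10 g of dry, degassed TOPO in a 100 mL three-neck flask.
2. Connect the flask to an argon line without admitting air. Fit a condenser and an immersed thermocouple, set up a shield, and vent into the hood, since the reaction releases flammable and corrosive vapors.
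3. Melt the solvent, begin vigorous stirring, and heat steadily to 340 °C. Record the rate so that later batches can follow it.
4. Keep the mixture at 340 °C for two hours.
5. Allow it to cool to about 80 °C, then precipitate the particles with acetone. Centrifuge, wash again with acetone, and redisperse the solid in toluene.
6. Record an X-ray diffraction pattern. Broad reflections consistent with tetragonal zirconia are expected, although the broadening makes the cubic form difficult to rule out.
7. Measure a few hundred particles by TEM. They should be nearly spherical and a few nanometers across.

Run one batch through these checks before placing the full order. If the finished coating will be baked, examine its diffraction pattern as well, because crystals that grow or fuse during heating can change phase.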